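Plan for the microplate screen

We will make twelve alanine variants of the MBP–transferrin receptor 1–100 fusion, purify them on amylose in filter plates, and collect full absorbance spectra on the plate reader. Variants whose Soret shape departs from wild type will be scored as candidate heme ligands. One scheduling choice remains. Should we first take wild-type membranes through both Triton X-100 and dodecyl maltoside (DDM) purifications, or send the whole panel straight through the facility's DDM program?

Screens normally use one detergent for everything, but uniform handling cannot help if the wild-type reference has lost the feature being scored. This fusion has a two-thiolate split band near 370 and 450 nm under the Triton recipe below. Under the DDM recipe it peaks near 385 nm, which is also where C62A and C67A peak in Triton. A plate reader sees the same chemistry as a cuvette instrument, so a DDM-only screen could miss the site.

Take the first option. Divide a single wild-type membrane batch between two sets of wells. One gets 1% fresh Triton for extraction and 0.1% in washes and elution. The other gets 2% DDM and then 0.2%. Elute with maltose, allow no imidazole, and give each condition its own blank wells. Compare whole curves, and repeat if they differ.

Should they match, the facility can use either recipe. If only one repeatedly gives the split, it is the useful screening condition, whether or not it reflects native membranes. Program that detergent at both of its concentrations, run wild type beside all twelve variants, and include both pilot spectra in the report.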